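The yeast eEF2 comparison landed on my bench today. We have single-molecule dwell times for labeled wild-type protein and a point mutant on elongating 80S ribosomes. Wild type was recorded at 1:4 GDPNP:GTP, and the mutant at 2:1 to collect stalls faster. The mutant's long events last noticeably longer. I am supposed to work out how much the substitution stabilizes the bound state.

Before comparing anything, I must run both proteins through the same series of ratios at one total nucleotide concentration. I will use 1:4, 1:1 and 2:1, alongside GTP-only samples.

My reason is that bacterial EF-G appears to end a stall by replacing GDPNP with GTP while still on the ribosome. More analog delays that rescue, stretching dwells severalfold. If eEF2 does likewise, the mixtures alone could explain our apparent phenotype. I cannot assume it does, especially since the bacterial mechanism rests on kinetics alone.

For every protein and ratio, I will fit two exponentials by maximum likelihood, estimating the slow component's weight and lifetime separately. I will record for several minutes, censor truncated dwells, and remove bleaching using 1/τ = 1/τobserved − 1/τbleach.

A growing weight with a steady lifetime would fit departure with analog bound. A growing lifetime in continuously fluorescent events would point to exchange. Either way, I will credit the mutation only with differences that survive at matched ratios.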